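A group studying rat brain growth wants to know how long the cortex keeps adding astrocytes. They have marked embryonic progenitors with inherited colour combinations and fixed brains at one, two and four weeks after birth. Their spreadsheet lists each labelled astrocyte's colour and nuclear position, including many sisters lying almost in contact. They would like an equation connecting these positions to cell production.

Begin with how a close pair, or doublet, appears and disappears.

Let N be the number of cells, D the number of doublets, b the division rate per cell and s the separation rate per doublet. Neglecting death and repeat division within doublets gives:

dN/dt = bN and dD/dt = bN − sD.

The fraction of cells in doublets, f = 2D/N, therefore follows:

df/dt = 2b − (s + b)f.

With fast, constant separation, f is approximately 2b/s and tracks division. However, if b and s both approach zero, f stops changing and can stay high. Reading it as proliferation then greatly exaggerates late cell production.

Mouse cortical astrocytes appear to behave this way. Roughly a fifth occupy doublets from postnatal day 4 to day 21, when division has nearly ceased. Stalling is inferred from fixed tissue, and rats need their own check.

At each age, count sisters closer than one nuclear diameter to obtain f. Assess separation by comparing EdU-positive sister distances 24 and 48 hours after injection. Determine when production ends from EdU incorporation or Ki67, since f alone cannot give b.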